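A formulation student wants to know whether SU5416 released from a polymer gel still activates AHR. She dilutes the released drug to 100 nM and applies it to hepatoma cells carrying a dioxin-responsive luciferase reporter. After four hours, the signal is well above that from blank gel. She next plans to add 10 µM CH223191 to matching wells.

Blockade by CH223191 depends on which ligand is activating AHR.

**What should her combination wells show?** They should read near drug alone. SU5416 is potent and largely escapes this antagonist in brief hepatoma assays, even at hundredfold excess.

**Would that mean the signal bypasses AHR?** No, SU5416 still requires the receptor. She should test her sample in AHR-deficient and AHR-restored cells.

**Can she assume this resistance?** No, the evidence is thin and labs report differing outcomes. She should check by titrating CH223191 against released drug, fresh SU5416 and, as a sensitive control, 1 nM TCDD.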